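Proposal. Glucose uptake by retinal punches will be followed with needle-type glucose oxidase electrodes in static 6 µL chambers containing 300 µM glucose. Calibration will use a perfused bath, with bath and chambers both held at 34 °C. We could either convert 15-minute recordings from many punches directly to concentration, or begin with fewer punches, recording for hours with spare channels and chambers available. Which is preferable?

Review. Enzyme sensors are notoriously temperature-sensitive, but your matched temperatures dispose of that objection. What remains unmatched is liquid exchange. A probe that reports through a chemical messenger is calibrated for one rate of messenger loss, and tends to read high when loss slows.

The messenger here is hydrogen peroxide, which the bath removes and the chambers may trap. This can mask depletion in spheroid drops. I suspect it could do so with needles too, in which case more short recordings would just give a more precise underestimate of uptake.

Take the second option. Use a spare channel for an enzyme-free, hydrogel-coated electrode in each chamber, and run spare chambers without retina. Some systems show little interference, so if enzyme-free current is slight and those chambers read correctly after allowing for evaporation, you can move to short runs.

If the peroxide signal is large, you will need the long traces to model both species. Measure the clearance constant, kP, in static peroxide-only solution, and fit evaporation-corrected current to a·exp(−kP·t) + c·exp(−kt). Deduct the enzyme's contribution from k, and verify the resulting uptake against a glucose assay of chamber fluid.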